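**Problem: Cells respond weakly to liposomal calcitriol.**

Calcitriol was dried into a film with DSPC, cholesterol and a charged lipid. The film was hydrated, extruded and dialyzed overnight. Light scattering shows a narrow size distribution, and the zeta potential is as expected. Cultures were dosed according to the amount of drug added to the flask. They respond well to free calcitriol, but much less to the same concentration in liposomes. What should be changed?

**Likely cause.** The liposomes contain very little drug. DSPC with cholesterol retains only about 2% of the calcitriol through extrusion and dialysis, so a dose based on input is overstated about fiftyfold. Tightly packed saturated chains probably exclude the drug, although that explanation is untested. Size, polydispersity and zeta potential look much the same whether loading succeeds or fails.

**Remedy.**

1. Replace DSPC with unsaturated DOPC unless you need a rigid membrane. Expect about 60% retention. Exchanging anionic DSPG for cationic DPTAP, or the reverse, will not improve loading.
2. Estimate the stock concentration in µM as 2.4 × calcitriol input in µg × fraction retained / final volume in mL. For 200 µg ending in 2 mL, expect about 5 µM with DSPC or 145 µM with DOPC.
3. Check that the highest dose needs a volume and lipid concentration that the cells tolerate. In this example, reaching 2.5 µM would take half the culture volume with DSPC, but under 2% with DOPC.
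4. Save aliquots before extrusion and after dialysis, and measure calcitriol and lipid by reversed-phase chromatography. Percent loading is 100 × calcitriol concentration after dialysis / concentration before extrusion. Multiply by final volume / starting volume if the volume changed.
5. Compare the two recoveries. Losing drug while keeping lipid indicates poor loading, whereas losing both in proportion indicates lost vesicles.
6. Dose each batch by its measured content, since poorly loaded batches can vary by as much as their mean. Include free calcitriol and empty liposomes matched to each batch's lipid dose.

**Limits.** These planning figures rest on limited evidence at about 50 µg of drug per mg of lipid. Other drugs, ratios, cholesterol contents or purification methods may behave differently, so rely on your own assay. Repeat it after storage, because stable size and charge do not establish that the drug has stayed inside.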